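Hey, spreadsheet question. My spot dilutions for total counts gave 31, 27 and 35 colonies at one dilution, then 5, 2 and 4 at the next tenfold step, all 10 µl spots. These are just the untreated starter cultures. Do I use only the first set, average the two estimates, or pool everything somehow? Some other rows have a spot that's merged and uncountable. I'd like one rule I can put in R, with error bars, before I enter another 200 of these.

Pool them: add up all the colonies and divide by the total volume of original culture those spots represent. This weights each spot properly, whereas averaging the two estimates gives the noisy low counts too much say.

You have 104 colonies from 30 µl at the first dilution plus the equivalent of 3 µl from the next. That's 104/0.033, or about 3,150 CFU/ml at the first dilution, which you then multiply by its dilution factor. The exact Poisson 95% interval is roughly 2,570 to 3,820. The first set alone gives 3,100, so your dilutions agree nicely.

Enter one row per spot, with columns for culture, dilution (such as 1e-5), vol_ml (0.01) and count. Record merged spots as NA, so that both their count and their volume are left out, and keep real zeros. If a spot merged because that dilution was too crowded, mark the whole dilution NA, since keeping only its sparser spots biases the estimate downwards. An isolated smear or two drops running together only costs you those spots.

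```r
library(dplyr)

results <- spots |>
  filter(!is.na(count)) |>
  group_by(culture) |>
  summarise(colonies = sum(count),
            volume = sum(vol_ml * dilution)) |>
  mutate(cfu_ml = colonies / volume,
         lower = qchisq(0.025, 2 * colonies) / (2 * volume),
         upper = qchisq(0.975, 2 * (colonies + 1)) / (2 * volume))
```

Give each culture a unique ID, including the date, so that different days don't get pooled by accident. A culture with no countable spots will drop out of the results and needs replating at higher dilutions. One with all zeros should be reported using its upper limit.

Those intervals cover counting error only, which is fine for checking an individual starter. For figures comparing strains or days, calculate one pooled value per independent culture, then plot the mean and confidence interval of the log10 values, because spots from the same tube are only technical replicates.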